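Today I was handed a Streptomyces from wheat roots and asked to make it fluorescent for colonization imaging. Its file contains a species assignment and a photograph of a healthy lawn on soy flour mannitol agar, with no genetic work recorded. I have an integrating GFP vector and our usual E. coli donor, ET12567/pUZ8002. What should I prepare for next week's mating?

That lawn doesn't tell me whether mating will work. Soy agar could give me nothing while another medium gives plenty, so my priority is pouring casein starch plates too, with 10 mM MgCl₂ in both sets. The preference is poorly documented across strains, which is why I'll run them together.

I'll add S17-1 as a second donor. It methylates DNA, but a tolerant recipient may return upwards of ten times the colonies.

Nothing gets discarded before day ten. Glossy, bald latecomers could be real exconjugants, so I'll restreak them under selection, leaving out magnesium and calcium supplements.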